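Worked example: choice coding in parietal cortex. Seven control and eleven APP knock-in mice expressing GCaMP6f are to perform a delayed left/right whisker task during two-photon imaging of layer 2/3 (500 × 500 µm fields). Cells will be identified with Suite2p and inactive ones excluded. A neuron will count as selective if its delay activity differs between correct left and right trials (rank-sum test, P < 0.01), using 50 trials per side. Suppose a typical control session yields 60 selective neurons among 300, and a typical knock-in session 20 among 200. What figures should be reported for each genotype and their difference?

Counting selective neurons is a method developed largely on healthy cortex. It assumes that each cell receives a comparable test and that the detected cells represent the population being described. Amyloid-bearing cortex can contain both silent and hyperactive neurons, so the lower yield in knock-in sessions deserves examination.

Unequal cell numbers do not in themselves bias a fraction. Each neuron is tested separately, with the same threshold and 50 trials per side, so finding 200 cells instead of 300 changes precision without changing any cell's chance of passing. Bias requires the missing cells to differ in selectivity. For the knock-in fraction to match the control value, 40 of the 100 missing cells would have to be selective, twice the control rate and four times that of the detected knock-in cells. This is implausible, since Suite2p favours cells with clear transients. If the missing cells were simply silent, including them would lower the knock-in figure to about 7% and widen the gap.

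The rank-sum test needs no normal distribution, so it tolerates skewed calcium signals in either genotype. At P < 0.01, chance should contribute at most about three cells per control session and two per knock-in session. That is roughly one percentage point in each group, far too little to explain the difference.

The figures to report are 20% of active neurons in controls (60/300) and 10% in knock-ins (20/200), a reduction of 10 percentage points, or one half. The threefold difference in raw counts combines this reduction with the lower yield of active cells, which should be reported separately. Final estimates should be summarised across the seven and eleven mice. Because stimulus side and lick direction coincide on correct trials, the measure is best described as delay-period left/right selectivity.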